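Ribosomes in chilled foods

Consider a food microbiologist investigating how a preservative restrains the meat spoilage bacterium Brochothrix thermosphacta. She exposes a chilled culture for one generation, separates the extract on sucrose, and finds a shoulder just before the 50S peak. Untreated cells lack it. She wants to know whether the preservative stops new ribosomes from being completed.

Sedimentation alone cannot answer her question. In chilled E. coli, a generation with the wall antibiotic vancomycin can produce material at 40S, alongside where true precursors lie. Its cause, possibly lysis, and its generality remain uncertain. She should therefore run a wall inhibitor herself, without presuming a normal trace, and sample radiolabeled cultures at 1%, 15% and 100% of a generation. A convincing intermediate emerges early, holds assembly factors detectable by mass spectrometry, and transfers its label to finished ribosomes once the preservative is replaced with excess unlabeled uridine.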